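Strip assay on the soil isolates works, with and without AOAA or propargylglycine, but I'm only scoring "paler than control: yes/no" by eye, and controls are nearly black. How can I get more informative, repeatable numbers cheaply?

Get the controls down to a mid-brown, then scan the strips and measure them in ImageJ, which is free. Nearly black paper is saturated, so even a substantial drop in H₂S can look like no change, and a rise is invisible. Run one pilot with exposures of about 1, 2, 4 and 8 hours and choose a time when the controls are still darkening. If they blacken too quickly, use fewer cells or less cysteine, if you add it.

Keep starting OD, culture volume, headspace and strip position constant, and use one batch of paper. Expose a fixed area by taping each strip behind a punched hole. Scan immediately on a flatbed, inside a clear sleeve to contain the lead and microbes, with automatic corrections off and a gray reference card alongside. Save as TIFF, convert to grayscale and measure the same sized region each time. Calculate darkness as log10(blank intensity/sample intensity), using a strip from uninoculated medium as the blank.

Run three independent cultures per condition and report each inhibitor as a percentage of that isolate's untreated control on the same day. Darkness is not strictly proportional to H₂S, so include a twofold dilution series of fresh sodium sulfide in identical sealed tubes, prepared in a fume hood. This shows the usable range and lets you express results as approximate sulfide equivalents. A reference isolate in every run will reveal drift.

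Record increases as well, which your yes/no score lumps in with no effect. Strips show production minus consumption, and AOAA can raise H₂S, probably by blocking the cysteine synthase CysK, which consumes sulfide. This may not happen in your isolates, so confirm any rise across doses.

Measure final OD too, because AOAA and propargylglycine hit other PLP enzymes, and a pale strip may simply mean poor growth. Try three or four doses and favor those that leave growth intact. Neutralize the AOAA stock, since it is acidic and pH changes how much H₂S escapes.

For many isolates, clamp a lead acetate sheet over a 96-well plate, leaving empty wells between samples to limit crossover. If you need actual amounts or must resolve small differences, trap the gas in zinc acetate and use the methylene blue assay at 670 nm.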